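Port boundaries are drawn on maps to divide fishing vessels' tracks into trips. The method requires a position reported inside the boundary, so a boat whose transmitter goes quiet in harbour has two trips recorded as one long one.

Enrichment thresholds are meant to identify the proteins of algal oil droplets. They can reject a plentiful coat protein, possibly because it also leaks into the comparison samples. Each method is blind to true cases without its chosen mark.

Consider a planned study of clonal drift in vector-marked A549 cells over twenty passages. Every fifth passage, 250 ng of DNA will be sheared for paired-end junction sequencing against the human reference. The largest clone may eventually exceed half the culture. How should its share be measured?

Reads also need a mark of authenticity, and demanding one excludes whatever lacks it. With BLAT, 95% identity replaces the port record or enrichment. Suppose that clones stand at 60%, 30% and 10%. If the first one's reads fail, the others read 75% and 25%.

This cutoff can erase a dominant clone, probably because its flank diverges from the reference. Use BWA-MEM without it, requiring three exact junction bases, 60 aligned bases and high mapping quality in repeats. Count unique molecular identifiers from the linker, as shear lengths underestimate large clones even after correction. Verify the settings on known single-copy clones, pure and diluted to 50% and 75%.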